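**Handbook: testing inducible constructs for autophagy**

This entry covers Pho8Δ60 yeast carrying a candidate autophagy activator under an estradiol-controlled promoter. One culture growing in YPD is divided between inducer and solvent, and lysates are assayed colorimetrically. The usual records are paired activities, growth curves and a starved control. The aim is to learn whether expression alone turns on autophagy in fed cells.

Color comes from accumulated active enzyme, which growth dilutes. Real induction can vanish even between equally fast cultures, while barely dividing starved controls look fine.

1. Add 200 mM hydroxyurea to both log-phase portions, because arrest lets signal build.
2. Compare activity per protein at zero, four and eight hours, since induction should widen the gap.
3. Require a flat solvent control and persistent Sch9 phosphorylation, to check for drug stress and TORC1 inhibition.
4. Confirm positives by electron microscopy of induced pep4Δ cells without hydroxyurea, because validation covers only one Atg13 allele.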